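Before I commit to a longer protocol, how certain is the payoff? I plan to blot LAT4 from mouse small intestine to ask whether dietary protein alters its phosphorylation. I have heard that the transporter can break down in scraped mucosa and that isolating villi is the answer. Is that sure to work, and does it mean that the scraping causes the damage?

Blots like yours come from lining that is detached, lysed and reduced to a membrane fraction, so the bands reflect whatever survives that handling. In hands-on experience, LAT4 from scrapings can be too degraded to measure, while washed, EDTA-released villi give quantifiable blots capable of showing phosphorylation changes.

Villi are your best bet, though LAT4 can degrade in them too. Nor is the comparison like-for-like. Scraping may expose broken cells to digestive proteases, but washing, inhibitors, EDTA, tissue amount, animals or diet could explain the difference instead. Follow the whole procedure, including protease and phosphatase inhibitors at collection and lysis.

Begin at room temperature by opening the gut lengthwise and gently lifting away contents and mucus, with the mucosa left in place. Then move to 0–4°C and PBS lacking calcium and magnesium. Wash 1–2 cm pieces in 20 mL three times, with a hard 10-second shake per wash. Put them on a slow rotator for 30 minutes in PBS with 2 mM EDTA, and drain them. Add 20 mL PBS and recover the supernatant after five gentle inversions. Do this again with 15 vigorous inversions, saving the villus-containing fractions.

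Pellet these at 1,500 rpm for five minutes and, after resuspension in PBS, at 1,000 rpm for three. Sonicate in two five-second pulses in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. Clarify for 15 minutes at 2,000 × g, and ultracentrifuge the supernatant for an hour near 100,000 × g. Snap-freeze the membranes in 30 µL of that buffer and hold them at −80°C.

Load 15 µg protein after 20 minutes in room-temperature reducing Laemmli buffer. Express phosphorylation as (phosphorylated LAT4/actin)/(total LAT4/actin), checking specificity with knockout tissue. Accept the cost in time and tissue, and use villi for every diet group.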